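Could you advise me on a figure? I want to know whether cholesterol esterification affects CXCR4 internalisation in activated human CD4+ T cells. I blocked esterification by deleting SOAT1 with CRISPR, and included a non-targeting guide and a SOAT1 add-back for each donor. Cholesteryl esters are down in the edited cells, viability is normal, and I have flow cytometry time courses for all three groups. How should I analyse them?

Most people would check ester depletion and survival, then compare internalisation with controls, and that is right here. Such reasoning becomes unsafe when esters are lowered with avasimibe, which also suppresses glucosylceramide synthase in these cells. You would then need ceramide and hexosylceramide measurements, plus pactimibe and eliglustat comparisons. You deleted the gene, however, so there is no drug to affect a second enzyme. Estimate each internalisation rate and compare the groups within donors. If deletion changes the rate and the add-back restores it, conclude that SOAT1 contributes.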